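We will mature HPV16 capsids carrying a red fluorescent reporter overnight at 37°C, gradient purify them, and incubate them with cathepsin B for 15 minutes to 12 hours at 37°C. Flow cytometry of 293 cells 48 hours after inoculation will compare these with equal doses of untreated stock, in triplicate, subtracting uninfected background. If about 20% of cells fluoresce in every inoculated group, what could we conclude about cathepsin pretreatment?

A red cell tells you that a particle delivered its reporter plasmid and the cell expressed it. At 20% positive, you have roughly 0.22 infectious units per cell, so provided that most cells are susceptible, there is ample room to see either a gain or a loss.

One concern is that the extra hours at 37°C could finish capsid maturation and alter infectivity independently of the protease. Overnight maturation should already have done most of that, however. To hide a cathepsin effect, further maturation would have to cancel it closely at every time from 15 minutes to 12 hours. That is unlikely, and a flat series leaves no change to misattribute.

The more useful question is what you would see if cathepsin B never cut the capsids, and the answer is the same 20%. The enzyme needs a reduced active-site cysteine and works best at mildly acidic pH, while mature, disulfide-linked capsids may resist even active enzyme. The cells also supply their own proteases, so a cut made beforehand could simply be redundant. These possibilities limit what you can say about mechanism, but they leave the infectivity comparison intact.

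You could conclude that pretreatment for up to 12 hours, under your conditions, neither detectably increases nor reduces infection of 293 cells. That would not show that the capsids were cleaved, or that cellular cathepsin B is dispensable for entry. To claim that they tolerate cleavage, confirm enzyme activity with a fluorogenic substrate in the same buffer, and blot L1 and L2 alongside mock-incubated particles.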